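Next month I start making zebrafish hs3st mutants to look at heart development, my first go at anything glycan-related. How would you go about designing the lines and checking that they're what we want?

I'd make two independent CRISPR deletion alleles per gene, after narrowing the list. Zebrafish have around eight hs3st genes, so check ZFIN, heart single-cell data and in situs. Consider 3-OST-7 for its possible role in ventricular contraction, taking care to match old and current gene names.

Remove the promoter or whole gene where practical, since frameshifts that trigger mRNA decay can upregulate paralogues. Deleting the sulfotransferase domain is a good alternative for large genes. Sequence the target sites in your stock, then inject about 1 nL of Cas9 protein with two flanking guides at the one-cell stage, ideally in a myl7:GFP background. While founders grow, F0 knockouts with three guides per gene can help prioritise combinations.

Sequence the junctions in F1 fish, outcross again, and check the target and its paralogues by qPCR. Score looping, chamber size, rate and contraction at 48 to 72 hours, blind and against siblings. Confirm phenotypes by crossing the two alleles together and by rescue. If homozygotes look normal, try maternal-zygotic and double mutants.

Arrange the glycan check early with a lab that measures several 3-O-sulfated products, including tetrasaccharides, by LC-MS, asking how many embryos they need. Routine disaccharide analysis and 10E4 staining won't report the loss, and antithrombin detects only some isoforms' products, so a true null can look normal in all three. Conversely, lost antithrombin binding and undetectable paralogue transcripts wouldn't prove that all 3-O-sulfate is gone, so a normal heart shows only that the deleted genes are dispensable.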